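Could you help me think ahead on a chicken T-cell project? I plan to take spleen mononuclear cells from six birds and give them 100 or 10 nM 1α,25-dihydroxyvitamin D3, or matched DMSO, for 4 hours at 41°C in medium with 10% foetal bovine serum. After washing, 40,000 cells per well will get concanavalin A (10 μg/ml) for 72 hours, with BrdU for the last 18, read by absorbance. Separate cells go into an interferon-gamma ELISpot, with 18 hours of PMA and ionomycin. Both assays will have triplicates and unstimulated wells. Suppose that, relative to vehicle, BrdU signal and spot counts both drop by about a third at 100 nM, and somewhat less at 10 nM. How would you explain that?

I'll start with the hormone. Some binds serum proteins or plastic, and the rest enters cells and binds the vitamin D receptor. Four hours is enough to begin changing transcription. Washing removes the free compound, but receptor-bound hormone and the response it has started carry over into both assays.

Next I follow the cells. Could a third simply have died, leaving fewer to respond? That would lower both readings, but it would take substantial killing, or selective loss of responders. A four-hour exposure to 10 to 100 nM in serum is mild, and this hormone usually restrains lymphocyte activation at these concentrations without acute toxicity. DMSO is matched, 41°C is physiological for chickens, and washing losses should be similar across treatments. I therefore think death is an unlikely explanation. Counting live cells after washing and checking viability in spare stimulated wells would cover both immediate and delayed loss.

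From there, concanavalin A drives T cells into cycle, and BrdU enters only DNA made during the last 18 hours. Earlier divisions contribute by increasing the number of cells available, so a third less signal means less DNA synthesis per well, without implying that exactly a third of cells stopped dividing. In the ELISpot, interferon-gamma is captured beside the secreting cell, and weak secretors fall below the spot threshold. Fewer spots therefore means fewer detectable producers, possibly including some non-T cells. Because this assay ends at 18 hours, reduced expansion is unlikely to explain it.

I would read your result as dose-dependent functional suppression by active vitamin D, most likely through receptor-mediated reductions in interferon-gamma expression and in interleukin-2-supported proliferation. Since PMA and ionomycin bypass the T-cell receptor, at least part of the effect probably lies downstream of early receptor signalling. Accessory cells in the spleen preparation may contribute, so showing a direct action on T cells would require purified cells.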